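# Biotinylating both oligos in template-switching 5′-tag libraries

In 5′-tag libraries made by template switching, EcoP15I digestion and streptavidin capture, it seems natural to biotinylate only the template-switching oligo (TSO), so that the beads select 5′ ends. However, expect an unmodified oligo-dT primer to give byproducts containing its own sequence, and expect 5′ biotin-TEG on that primer to suppress them. This rests on bench experience with a moss protocol using PrimeScript II, and the size of the effect is unknown. Put 5′ biotin-TEG on both oligos.

The cause has not been shown. Reverse transcriptase may copy the primer to its free 5′ end and switch onto the TSO unless a bulky group hinders it. Alternatively, biotin-TEG may interfere with later amplification, cutting or ligation of the byproducts. Keep the same modification through both reverse transcription and the first PCR, which covers either possibility.

A workable procedure uses a primer with an EcoP15I site and a 20-base oligo-dT stretch, and a DNA/RNA TSO with its own PCR handle, an EcoP15I site and three 3′ riboguanosines. Reverse-transcribe more than 100 ng of poly(A) RNA with PrimeScript II and 1.2 µM of each oligo in 10 µl at 42°C for 60 minutes. Hydrolyze the RNA, then make double-stranded cDNA with three PCR cycles, using 0.3 µM each of the modified oligo-dT primer and a biotin-TEG primer matching the TSO. Purify, digest with 10 units of EcoP15I in 50 µl at 37°C for 16 hours, and capture on streptavidin. Ligate 100 pmol of an adaptor with a degenerate two-base 5′ overhang.

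Biotinylated poly(A)-end fragments can also bind the beads, so do not count on capture alone to select 5′ ends. Amplify for twelve cycles from the ligated adaptor and the TSO handle. Gel-purify the product matching both adaptors plus the tag, about 97 bp with SOLiD adaptors, and sequence 25 bases from the ligated adaptor.

The benefit is not established for other reverse transcriptases, other 5′ modifications such as plain biotin, or designs in which both oligos share a PCR handle.

To check an existing design, search unfiltered pilot reads for stretches of the primer sequence in both orientations. If they are rare, keep your unmodified primer. If they are common, compare modified and unmodified primers on one RNA sample. Adopt biotin-TEG if primer reads fall and usable tags hold up. Otherwise, examine primer concentration, cleanup and size selection.

If you cannot run a pilot, give the TSO its own handle and order both oligos with 5′ biotin-TEG.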